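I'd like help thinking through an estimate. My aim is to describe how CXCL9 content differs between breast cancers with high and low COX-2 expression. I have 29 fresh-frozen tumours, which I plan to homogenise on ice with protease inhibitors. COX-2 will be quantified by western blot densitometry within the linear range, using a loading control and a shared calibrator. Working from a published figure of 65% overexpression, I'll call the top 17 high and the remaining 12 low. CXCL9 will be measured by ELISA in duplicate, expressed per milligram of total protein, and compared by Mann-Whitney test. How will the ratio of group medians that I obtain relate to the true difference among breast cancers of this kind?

A homogenate averages everything in the piece of tumour, including cancer cells, stroma and immune infiltrate. An ELISA normalised to total protein therefore measures tissue CXCL9 content, which is the quantity you want to describe. Freezing, cold handling and protease inhibitors preserve it, and any proportional extraction loss shared by both groups cancels in a ratio. Densitometry within the linear range, with a loading control and common calibrator, should rank the tumours well for COX-2.

The step I would think twice about is the cutoff. Seventeen of 29 is 59%, whereas 65% would be about 19, and your sample need not match the published prevalence anyway. For this to alter the conclusion, the few tumours near the boundary would have to move the medians substantially. Reassigning two shifts each median by only one position in its ordered list, which will usually be small beside the variation between tumours. Occasional misranking near the boundary would, if anything, pull the ratio slightly towards one. Simply fix the split before seeing the CXCL9 results and describe the groups as the upper 17 and lower 12.

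Your ratio of medians should therefore be a fair estimate of the true ratio between higher and lower COX-2 tumours of this kind, with no substantial built-in bias. Its precision will be set by having 17 and 12 samples. As a rough illustration, if individual tumours scatter with a standard deviation of about twofold on a log scale, the 95% interval would extend nearly twofold either side of your estimate. A large difference should be apparent, while a modest one may not reach significance by Mann-Whitney test.

Report both medians, the individual values and the ratio with a bootstrap confidence interval, and read that ratio as your best estimate of the difference in CXCL9 content.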